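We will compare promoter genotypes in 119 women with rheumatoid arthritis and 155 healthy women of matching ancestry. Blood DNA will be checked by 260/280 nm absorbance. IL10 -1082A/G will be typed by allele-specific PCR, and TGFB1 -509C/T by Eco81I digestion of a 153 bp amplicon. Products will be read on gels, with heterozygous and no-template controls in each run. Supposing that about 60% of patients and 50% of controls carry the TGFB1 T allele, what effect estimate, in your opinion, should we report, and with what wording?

Restriction typing distinguishes the TGFB1 alleles by whether Eco81I cuts the amplicon, with heterozygotes showing both cut and uncut products. Variable digestion could miscall genotypes, but the heterozygous control in each run would expose a failed or substantially incomplete digest, and the blank would reveal contamination. Occasional errors shared by both groups would only slightly weaken an association. Allele-specific priming concerns IL10 alone, so the TGFB1 calls can reasonably be taken as read.

Report the odds ratio for T carriage (CT or TT versus CC), which is (0.60/0.40)/(0.50/0.50), or 1.5. With these group sizes, the 95% confidence interval is roughly 0.9 to 2.4, and p is about 0.10.

Suitable wording, updated with the exact counts, would be: "T-allele carriage was more frequent in patients than controls (60% versus 50%; odds ratio 1.5, 95% CI approximately 0.9–2.4), but the difference was not statistically significant. The data are compatible with both no association and a moderate increase in the odds of rheumatoid arthritis."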